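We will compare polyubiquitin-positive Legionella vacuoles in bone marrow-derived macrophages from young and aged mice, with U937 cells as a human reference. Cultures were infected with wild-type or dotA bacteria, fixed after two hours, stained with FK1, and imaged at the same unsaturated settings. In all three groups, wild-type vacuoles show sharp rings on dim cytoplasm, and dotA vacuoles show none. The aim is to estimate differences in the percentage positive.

Ring counts mislead when bright cytosol hides the positive control, in which case vacuoles should be stained after isolation from a postnuclear supernatant. Here the cytoplasm is dim and the controls separate in every group, so we will score intact cells, which normally give around 55–80% wild-type positives in these cell types. We will count at least 100 vacuoles per replicate, identified independently of ubiquitin, using a dotA threshold. Because masking is disputed in U937 and unconfirmed in Kc167 cells, the scorer should recheck the controls in any new batch.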